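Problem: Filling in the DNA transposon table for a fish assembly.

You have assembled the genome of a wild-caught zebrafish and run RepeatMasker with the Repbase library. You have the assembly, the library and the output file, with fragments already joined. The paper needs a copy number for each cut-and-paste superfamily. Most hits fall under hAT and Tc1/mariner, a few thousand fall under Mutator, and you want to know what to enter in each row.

The usual approach is to total the hits by their class column, but RepeatMasker simply copies that column from the library. One wrongly classified consensus puts all its copies in the wrong row, however strict your score cutoff. Repbase's zebrafish Mutator entries have lacked support from Mutator-like element (MULE) transposases, so this entire row is at stake. Releases change, so test yours.

1. Extract the consensus of every contributing family. Those with already verified transposases can go straight to counting.
2. Translate the rest in six frames and compare them with trusted transposases from diverse MULE clades and other superfamilies, especially the related hAT and P. Keep the entries under test out of the references.
3. Add each candidate to a curated alignment of the catalytic DDE domain, using profile alignment in MUSCLE, for example. This is the deciding check: all three catalytic residues and their surrounding conserved blocks should line up. Place doubtful but alignable candidates in a maximum-likelihood tree, omitting unalignable ones.
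4. Use structure only as support. MULEs typically make target site duplications of 8–11 bp, but their inverted repeats may be long or missing, and a zinc finger alone is insufficient.
5. Leave a family with no recognisable transposase unconfirmed, unless its termini and target site duplications tie it to a validated one.
6. Run tBLASTn against the assembly with one transposase per known clade, and test any new families likewise.
7. Confirm that known, divergent MULEs withheld from your references pass. Recheck any superfamily missing from related fish, allowing for horizontal transfer.
8. Count insertions from validated families and list other hits separately.

If no Mutator family passes, enter "none confirmed" and footnote the raw total. This does not establish absence, since old or nonautonomous elements can lose the domain. If you cannot run the checks, mark the count as unverified.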